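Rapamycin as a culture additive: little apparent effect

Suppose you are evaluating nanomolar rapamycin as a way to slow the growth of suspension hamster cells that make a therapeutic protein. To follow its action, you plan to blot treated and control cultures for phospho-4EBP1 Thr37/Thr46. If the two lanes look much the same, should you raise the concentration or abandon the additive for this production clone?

The antibody's label names two neighbouring sites, and it binds 4EBP1 phosphorylated at either or both. Its band is therefore a sum. In human gastric carcinoma cells, high-dose rapamycin increases the single form while depleting the double. In hamster cells at nanomolar doses, allow for this without taking it for granted. Such changes might offset each other and make a responsive clone look insensitive.

First, blot the same lysates for 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and the total proteins. This matters most, because reduced phosphorylation there shows that rapamycin acted.

To learn what each Thr37/Thr46 form does:

1. Grow parallel cultures for six passages in light or heavy (Lys+8/Arg+10) medium. Add vehicle to the light culture and rapamycin to the heavy.
2. Lyse in 9 M urea with phosphatase inhibitors, and combine 1:1 by protein.
3. Reduce, alkylate and dilute 1:4. Digest 100–200 µg overnight with 10 µg/mL trypsin, then purify on C18.
4. Couple the blotting antibody at 7 µg per 100 NHS beads. Prepare separate beads for total 4EBP1.
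5. Capture with three beads per target in 1 M KCl/100 mM Tris, pH 8.0, for 3–12 hours at 4°C.
6. Wash with PBS, then 10 mM ammonium bicarbonate, then water.
7. Spray-elute in microwells with 5 mg/mL CHCA in 50% acetonitrile/0.4% TFA.
8. Acquire linear-mode MALDI spectra, using masses calculated for the hamster peptides, and take heavy/light for each form.

The second phosphate adds about 80 Da, and isotope partners behave alike during capture and ionisation, so each ratio is that form's fold change. The singly phosphorylated peak does not reveal which threonine is occupied.

If no site responds, check the drug's activity and dosing before blaming the clone. With active drug, expect the additional sites to fall. On that result, keep the present concentration and proceed to the growth and yield trial.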